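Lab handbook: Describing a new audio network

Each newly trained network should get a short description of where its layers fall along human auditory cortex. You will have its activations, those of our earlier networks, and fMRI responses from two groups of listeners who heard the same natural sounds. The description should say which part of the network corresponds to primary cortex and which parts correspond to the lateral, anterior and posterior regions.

In time-averaged auditory fMRI, group-averaged best layers replicate closely across networks and regions under either regression or representational similarity analysis (RSA), yet the two metrics agree only weakly.

1. Assign layers both ways in every listener, because bootstrapping one metric reveals only sampling noise. For cross-validated ridge regression, take the regional median of the voxels' best layers. For RSA, take the layer whose sound-pair dissimilarities best rank-correlate with the region's.
2. Scale depths from 0 to 1 so that networks are comparable, and average over listeners.
3. Including the earlier networks, correlate depths across about 60 network-region pairs, between groups for each metric and then between metrics. Agreement well below both reliabilities shows dependence on the method.
4. Test regional differences under each metric, paired within network, to find the shared ordering.

Is this sure to locate the true layer? No. You can rely on it to expose disagreement, but it cannot say which metric is right. Describe the new network by the ordering both metrics give it, even if that is only "non-primary deeper than primary".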